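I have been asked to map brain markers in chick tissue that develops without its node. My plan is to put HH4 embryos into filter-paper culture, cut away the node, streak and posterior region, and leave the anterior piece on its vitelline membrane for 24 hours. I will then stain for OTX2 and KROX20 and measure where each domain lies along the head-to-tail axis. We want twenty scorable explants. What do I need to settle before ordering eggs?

My cut will leave a slot in the midline. If I leave it open in a loosely confined explant, the neural plate halves develop separately and can collide and fold back into the gap, often putting OTX2 behind KROX20. I would be mapping the consequences of my dissection. Room to spread may add to the trouble.

So I will push the two sides together with an eyelash knife until they touch, then burn small spots in the membrane with a 250°C soldering iron, close to the explant and all around it. At HH4, these two steps heal the midline and preserve normal order for the day I need. Before incubating, I will recheck the contact and record the original axis.

Every explant gets a CHORDIN co-stain, and the positives, roughly a fifth, will be analysed separately because they contain node-derived tissue. About a third of explants will lack KROX20, so twenty scorable ones calls for around forty. I will order enough eggs for forty closed, tightly confined explants, plus tightly confined intact controls.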